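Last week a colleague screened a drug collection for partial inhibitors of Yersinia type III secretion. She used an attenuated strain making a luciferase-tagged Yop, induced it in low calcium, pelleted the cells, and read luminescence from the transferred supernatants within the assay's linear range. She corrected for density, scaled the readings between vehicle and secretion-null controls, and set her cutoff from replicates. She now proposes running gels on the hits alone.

Light in these wells comes from tagged protein that has left the bacteria, so exporting a third less gives about a third less signal above background. Modest inhibitors can disappear when luciferase instead reports yop promoter activity, because feedback on transcription seems to require a strong block. Since she read supernatants, she has already measured secretion for every compound, and her proposal is sound. She should repeat the hits, exclude toxicity and luciferase inhibition, and confirm them on gels of native secreted proteins.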